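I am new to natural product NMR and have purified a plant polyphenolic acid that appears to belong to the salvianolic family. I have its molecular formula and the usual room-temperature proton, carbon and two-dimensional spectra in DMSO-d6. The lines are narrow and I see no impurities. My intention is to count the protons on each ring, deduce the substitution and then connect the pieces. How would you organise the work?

Secure the count first. Narrow lines do not guarantee completeness, since these compounds can have aromatic or oxymethine signals too broad to see, sometimes along with their carbons. You could mistake a protonated position for a substituted one.

Compare your assignments with the formula, without writing off any deficit as hydroxyls. If they fall short, mix a few microlitres of D2O into the sample, reacquire, and include whatever C–H peaks appear. For any remaining gaps, repeat HSQC and HMBC with heating, trying 328 K initially. Deduce the substitution from that fuller inventory.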